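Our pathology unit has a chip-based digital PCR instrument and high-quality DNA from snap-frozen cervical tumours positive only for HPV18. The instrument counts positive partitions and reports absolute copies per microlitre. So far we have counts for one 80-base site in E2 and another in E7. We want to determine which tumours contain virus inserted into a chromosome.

A partition lights up only if it holds a template continuous between both primers. Integration usually preserves E6/E7, so target/reference equals one minus the fraction of genomes interrupted within that target. Breaks outside your 80 bases change nothing, however precisely you count.

The targets must therefore collectively span E1 through L1, late genes included. Use five tiles of 1–2 kb with minimal gaps and a similarly long E6/E7 reference. Calculate R = min(tile/reference), and call integration when R falls below the range of intact controls. First verify that such long products amplify reliably in your partitions.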